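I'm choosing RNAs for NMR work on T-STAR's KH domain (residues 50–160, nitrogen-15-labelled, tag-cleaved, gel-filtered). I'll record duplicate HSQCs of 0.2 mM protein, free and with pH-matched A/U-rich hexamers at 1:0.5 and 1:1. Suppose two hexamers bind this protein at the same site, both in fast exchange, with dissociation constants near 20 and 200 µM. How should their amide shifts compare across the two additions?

In fast exchange, I expect each shift to equal the bound fraction times the fully bound shift. With 200 µM protein, I need the quadratic binding equation. For 20 µM, that gives about 43% and 73% bound, and for 200 µM, about 22% and 38%.

What else arrives with the RNA? Its pH is matched, but it brings water and counterions. With desalted stocks of several millimolar, dilution is only a few percent, and the added salt is small beside a normal NMR buffer. Trace RNase could shorten the hexamers, but substantial loss is unlikely with clean protein during brief HSQCs.

The bases themselves also affect nearby amides through ring currents, so two sequences can give different bound shifts at one site. That could reorder individual residues, but is less likely to erase a twofold difference across the binding surface.

I therefore expect largely the same peaks to move along straight paths, with the tighter hexamer giving roughly 1.9 times the shift at both additions, assuming similar bound shifts. Both sets should grow about 1.7-fold from 1:0.5 to 1:1, so neither will plateau and their curvature will not distinguish them. I would shortlist by overall shift size, then titrate to excess RNA for dissociation constants.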